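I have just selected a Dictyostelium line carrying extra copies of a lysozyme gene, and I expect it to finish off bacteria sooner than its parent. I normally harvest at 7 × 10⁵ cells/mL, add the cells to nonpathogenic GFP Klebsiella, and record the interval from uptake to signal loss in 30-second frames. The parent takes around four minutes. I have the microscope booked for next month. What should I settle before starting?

Give the parent a slower baseline first. At eight frames per bacterium, there is little time left for extra lysozyme to save. Test parental cultures at 0.7, 2, 3.5 and 5 × 10⁶ cells/mL, and commit to the lowest density giving a median fluorescence survival of 15–20 minutes with normal crawling and feeding. This calibration matters because the slowing may vary between strains. Harvest both lines at that density, since a denser parent could create a false advantage. Report any acceleration as a finding about dense cultures.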